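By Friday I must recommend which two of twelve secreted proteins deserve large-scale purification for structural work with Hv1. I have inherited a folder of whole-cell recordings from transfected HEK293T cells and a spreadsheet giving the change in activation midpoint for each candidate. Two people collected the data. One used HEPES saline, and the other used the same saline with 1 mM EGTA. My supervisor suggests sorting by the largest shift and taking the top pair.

Before ranking anything, I need to retest in chelator-free saline every candidate that was measured in EGTA. Chelator moves the Hv1 midpoint by something like −40 mV in this cell line, and a strong activator can then score zero. Sorting the present sheet could simply select for whoever made the bath. Adding 40 mV back will not help, because inactive and masked proteins would receive the same correction.

I will calculate each shift as the midpoint with protein minus the midpoint in plain saline, at equal pH, using albumin to confirm that the cells respond. Separate EGTA and EGTA-plus-protein recordings will show the masking for each candidate.

Structural work needs a physical complex, and a large shift might still come from zinc removal. Loss of activity in EGTA cannot decide that. I will favor proteins that still activate the weakly zinc-binding H140A mutant, depend on the S3–S4 loop, and give more FRET with Hv1 than an unrelated protein of similar size. If those checks run past Friday, my shortlist will be marked provisional.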